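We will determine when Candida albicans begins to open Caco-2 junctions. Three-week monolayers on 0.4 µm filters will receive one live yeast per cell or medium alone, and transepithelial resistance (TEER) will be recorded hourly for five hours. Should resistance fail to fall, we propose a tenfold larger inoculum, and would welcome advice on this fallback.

Your groups differ by an entire population of organisms, of which junction damage is only one possible consequence. Added matter can move a measurement regardless of its special activity. Beetle larvae short of a digestive enzyme, for instance, benefit even from a boiled replacement, probably because it feeds them.

In your system the incidental effect opposes the one you seek. Live yeast raise TEER nonspecifically for about six hours, possibly by forming a resistive deposit, even while junction proteins decline. You would date the damage too late, and a larger inoculum could strengthen the rise.

Please change the assay before the dose, since steady or rising TEER cannot show an intact barrier here. Put 1 mg/mL Lucifer Yellow in the apical inoculum and compare hourly gains in basal fluorescence with controls. Extend the run to at least seven hours, because early negatives are inconclusive. Check cell death alongside, blot membrane-enriched extracts for ZO-1 and occludin at two, four and six hours, and retain TEER only for yeast-free measurements.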